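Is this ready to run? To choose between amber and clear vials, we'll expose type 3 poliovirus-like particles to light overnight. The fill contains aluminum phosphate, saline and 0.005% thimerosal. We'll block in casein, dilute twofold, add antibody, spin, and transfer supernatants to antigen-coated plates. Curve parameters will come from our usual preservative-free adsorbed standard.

Your test vials and calibrator differ by a dissolved ingredient as well as by the treatment. Dissolved bystanders can hold back an assay's chemistry, and their effect is then credited to whatever is being studied. When plasma is digested with a protease, its small solutes, perhaps salts, reduce cleavage in a way that looks like inhibition by the protein itself.

For you, the bystander is thimerosal. Spinning sends it on to the plate, where it can depress the upper plateau and shift the slope, seemingly by acting on the antigen coat or the antibody. Low absorbance counts as plentiful antigen in this format, so light damage could be understated and clear glass wrongly approved.

Make one change before starting. Keep vials of the same thimerosal-containing fill in the dark at 4 °C, and use them as the reference, diluted exactly like the exposed vials. Fix the plateaus and slope from that curve, confirm that the exposed samples follow its shape, and calculate percent remaining as 100 × reference EC50/sample EC50.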